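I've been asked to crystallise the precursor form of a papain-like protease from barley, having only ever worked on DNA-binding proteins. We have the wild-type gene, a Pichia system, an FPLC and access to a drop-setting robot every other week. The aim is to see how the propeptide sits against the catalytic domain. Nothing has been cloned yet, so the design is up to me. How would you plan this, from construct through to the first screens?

I'd make a secreted, inactive proenzyme by changing the catalytic cysteine to alanine, since self-activation during expression or crystallisation is your main risk.

1. Set the boundaries using SignalP, AlphaFold and an alignment with papain. Remove the signal peptide and any C-terminal granulin domain or ER retention signal, but keep the whole propeptide.

2. Clone it behind the alpha-factor leader in pPICZalpha with a cleavable C-terminal His tag. If there are predicted N-glycosylation sites, make a parallel version with those asparagines changed to glutamine.

3. Screen about a dozen clones in BMMY at pH 6 and 20 to 25 °C, adding 0.5% methanol daily for three to four days. Check supernatants by gel each day. If host proteases clip the propeptide, harvest earlier, add 1% casamino acids or try SMD1168.

4. Grow 1 to 2 litres, aiming for 5 to 10 mg. Exchange the supernatant into 20 mM Tris pH 8, 300 mM NaCl before nickel purification, because the medium interferes with binding. Cleave the tag, then gel filter in 20 mM HEPES pH 7.5, 150 mM NaCl. You shouldn't need the high salt that DNA-binding proteins often do, and leave out DTT to protect the disulfides.

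5. Confirm by intact mass that the propeptide is complete. Trim any glycans with Endo H, and check that a sample survives a week at 20 °C.

6. Concentrate to about 10 mg/mL and set JCSG+, PACT and Index at 20 and 4 °C, using 100 to 200 nL each of protein and reservoir. Prioritise hits near neutral pH, since acid loosens the propeptide. If most drops stay clear, double the concentration.

Time the gel filtration for the day before your robot slot, flash-freeze spare aliquots, and optimise by hand with microseeding between slots. Run washed crystals on a gel to confirm they contain the precursor.

If secretion is poor, try E. coli SHuffle or refolding from inclusion bodies, which has worked for several papain-family proenzymes.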